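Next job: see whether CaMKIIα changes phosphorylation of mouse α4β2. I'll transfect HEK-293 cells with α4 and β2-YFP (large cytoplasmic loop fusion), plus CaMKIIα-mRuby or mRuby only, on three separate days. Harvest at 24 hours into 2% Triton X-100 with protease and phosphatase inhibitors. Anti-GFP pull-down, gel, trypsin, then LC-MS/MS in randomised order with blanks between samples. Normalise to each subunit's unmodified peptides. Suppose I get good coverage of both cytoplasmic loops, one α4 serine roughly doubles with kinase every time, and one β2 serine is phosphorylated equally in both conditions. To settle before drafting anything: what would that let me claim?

If this experiment misled despite clean blanks and consistent repeats, the fault would probably lie in something shared by every sample. One candidate is the YFP in the β2 loop, which could disturb folding or shield nearby serines. However, it is present in both arms, and the responding serine lies on untagged α4, recovered through its association with β2. To create that doubling, the tag would have to expose an otherwise inaccessible site on a neighbouring subunit. This is unlikely, since these long, flexible loops generally tolerate fluorescent insertions. Local shielding on β2 is more plausible, but only limits the negative result.

Another unseen step lies between kinase and receptor. Over 24 hours, CaMKIIα could act through another kinase or a phosphatase, or shift receptors between compartments. The mRuby control cannot distinguish these routes from direct phosphorylation. They are realistic enough to constrain the wording, although the increase would remain real. A simple difference in receptor recovery is handled by normalising to each subunit's unmodified peptides.

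The result would support the claim that CaMKIIα coexpression roughly doubles relative phosphorylation of that α4 serine in β2-YFP-associated α4 in HEK-293 cells, provided the spectra localise the site. The β2 serine is phosphorylated without added kinase and shows no detectable change under these conditions. The data describe the total extracted pool and would not establish absolute occupancy, functional effects or behaviour in neurons. Calling the α4 site a direct substrate would require further evidence, such as phosphorylation by purified kinase.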